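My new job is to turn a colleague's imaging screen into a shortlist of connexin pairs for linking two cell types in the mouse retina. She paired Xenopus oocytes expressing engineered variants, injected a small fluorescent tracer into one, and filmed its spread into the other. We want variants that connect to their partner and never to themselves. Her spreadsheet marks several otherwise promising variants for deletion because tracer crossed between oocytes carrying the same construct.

Every deletion mark rests on frog cells, although these proteins are meant for a mouse. Using a camera instead of electrodes leaves that gap intact. Her transfer may be entirely real, yet a connexin can self-couple in oocytes without doing so detectably in mammalian cells. The precedent is only one variant, with no known mechanism, so I cannot assume any of ours will be cleared. I will change the marks to "retest".

I need a mammalian docking screen first. I will transfect HEK293FT cells separately with green and far-red fusions, then co-culture them so that each variant meets itself, its partner, Cx36 and Cx43. Internalized junctions carry the neighbour's colour, making my cytometry score 100 × dual-labelled cells / transfected cells once doublets are gated out. About six replicates, alongside known incompatible pairs, should do. I must also look for membrane localization, or a stranded protein could pass as selective.

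Then I need currents, from cells without Cx43 and Cx45 so that native junctions cannot hide anything. I will patch about ten pairs per condition, holding at −45 mV and stepping one side from −160 to +70 mV. Currents at the largest voltage difference get compared with untransfected knockout pairs, using rank-sum tests with a multiplicity correction.

Those results will make the shortlist. Partners that couple to each other, with both self-pairings at background and uncertainty too small to conceal a relevant leak, stay in whatever the films show. Anything that still couples wrongly goes for redesign.

In mice, I will compare physiology and behaviour among untreated animals, the intended pair, and each variant on both sides. Only the intended pair should change anything. Weak coupling could escape those readouts, so I want direct recordings between same-variant neighbours too. Coassembly with the retina's own Cx36 remains a question that my docking screen cannot answer.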